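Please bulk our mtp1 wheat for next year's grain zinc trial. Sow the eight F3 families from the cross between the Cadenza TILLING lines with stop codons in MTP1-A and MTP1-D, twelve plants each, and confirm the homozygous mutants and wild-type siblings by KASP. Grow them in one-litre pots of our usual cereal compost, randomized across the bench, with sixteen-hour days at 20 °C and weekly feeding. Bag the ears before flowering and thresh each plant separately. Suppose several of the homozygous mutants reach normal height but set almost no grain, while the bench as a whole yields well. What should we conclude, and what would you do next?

My first temptation would be to say that losing MTP1 causes sterility, but only several of the mutants have failed, and I need to account for the others. A good yield across a randomized bench argues against a general problem with feeding or temperature. Bagging should not prevent seed set in a selfing crop, and normal height makes severe zinc toxicity unlikely.

A local zinc effect remains possible. Zinc that is not stored in vacuoles could stay in the cytosol or move elsewhere, perhaps harming anthers while sparing leaves. However, the B copy has not been targeted and may compensate, and this is ordinary compost, so I would not assume that explanation.

The cross also passed on much more than two stop codons. Each TILLING parent carries thousands of induced mutations, and with no backcrossing mentioned, many will be homozygous in these F3 plants. An unlinked recessive sterility allele should cluster in certain families and affect wild-type siblings too, although twelve plants per family could easily hide that. A linked allele would travel with the mutant KASP call and mimic an MTP1 effect. I think background damage is the likelier cause, but these plants cannot prove it.

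What happens to the harvest matters as well. Ears with few grains may concentrate zinc in those grains, so inherited partial sterility could masquerade as zinc enrichment next year. Pooling seed would hide which lines carried it.

I would complete the bulk as specified and report reduced fertility of unresolved cause. I would record grains per spikelet for every plant, by family and genotype, and take forward fertile mutants with their closest wild-type relatives as separate lines, noting that selection. I would also cross Cadenza pollen onto late tillers of the affected plants, then backcross and self to see whether sterility separates from the stop codons.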